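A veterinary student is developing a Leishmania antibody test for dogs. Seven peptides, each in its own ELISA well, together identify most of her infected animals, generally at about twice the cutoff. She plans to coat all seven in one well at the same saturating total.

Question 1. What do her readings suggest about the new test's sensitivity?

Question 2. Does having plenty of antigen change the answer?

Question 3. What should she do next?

Answer 1. Readings at twice the cutoff leave little margin. Mixtures typically read below a serum's best peptide, so many dogs could turn negative. Strong peptides would fare better.

Answer 2. It does not. Identical neighbors become scarce, so antibodies probably attach by one arm and wash away.

Answer 3. She should mix only her strongest peptides, set that mixture's cutoff from uninfected dogs, and compare it with separate wells on the same sera, since outcomes vary between laboratories. If too many positives vanish, she should keep separate wells.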